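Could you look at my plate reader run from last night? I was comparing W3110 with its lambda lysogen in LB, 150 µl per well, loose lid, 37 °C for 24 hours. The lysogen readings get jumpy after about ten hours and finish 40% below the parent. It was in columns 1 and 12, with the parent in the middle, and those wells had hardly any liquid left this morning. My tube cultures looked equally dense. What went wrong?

This is almost certainly evaporation. The outer wells dry fastest, and with a loose lid for 24 hours at 37 °C they can lose most of their volume. As the liquid runs low, the meniscus distorts, the medium concentrates and cells dry onto the plastic, giving jumpy, unreliable readings. Because only the lysogen was at the edge, the 40% gap can't be separated from position, and your equally dense tubes suggest there is little real difference.

For the repeat, fill all 36 perimeter wells with 200 to 250 µl of sterile water or LB and use only the inner 60. Put 200 µl of culture in each, starting both strains at an OD600 of about 0.02, and alternate them across the plate. Use three independent colonies per strain, with three or more wells each and a few inner LB blanks. Use a well-fitting lid taped at the sides, or an optically clear, gas-permeable seal. If the reader allows it, set the top heater 1 to 2 °C warmer to prevent condensation. Read every 10 minutes with shaking, and stop at 16 hours unless you need late stationary phase.

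To confirm the cause in the same run, put each strain in a couple of edge wells too. Both should misbehave there, if at all, and agree in the middle. Check the remaining volumes with a pipette in the morning. If the inner wells still lose more than about 10%, use flasks and read diluted samples by hand.

Should the lysogen still fall behind in full inner wells, check whether your lambda is cI857, which starts to induce around 37 °C and should be grown at 30 to 32 °C.

Last night's first few hours may give you a rough growth rate, but I'd discard the endpoints.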